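To report NADPH inside mitochondria, a fluorescent sensor is given a targeting peptide. With a long linker between its two parts it nevertheless fails to accumulate there, whereas a shorter linker permits delivery. Nobody knows why.

The nuclease MAD7 likewise carries a standard nuclear signal yet edits the yeast Komagataella poorly. A signal from the yeast's Set7 protein usually does much better, possibly through improved import. Both cases warn that labelling cargo correctly may not get it delivered.

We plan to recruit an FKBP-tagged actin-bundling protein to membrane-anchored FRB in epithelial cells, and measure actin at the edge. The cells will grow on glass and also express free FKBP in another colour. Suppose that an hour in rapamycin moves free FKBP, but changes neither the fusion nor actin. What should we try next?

Once more, labelled cargo would be missing from its destination, leaving its activity there untested and easily dismissed. Free FKBP vouches for drug and anchor. The earlier cases suggest redesigning the construct, but this cargo may simply be tied to filaments, as the formin DAAM1 apparently is.

Try freeing it first, borrowing DAAM1's conditions. Apply 500 nM latrunculin A with 1 µM rapamycin for about 15–20 minutes, imaging every minute. If actin is the restraint, the fusion should reach the membrane as filaments give way to foci. Then wash three times in warm rapamycin medium without latrunculin, and film regrowth straight away.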